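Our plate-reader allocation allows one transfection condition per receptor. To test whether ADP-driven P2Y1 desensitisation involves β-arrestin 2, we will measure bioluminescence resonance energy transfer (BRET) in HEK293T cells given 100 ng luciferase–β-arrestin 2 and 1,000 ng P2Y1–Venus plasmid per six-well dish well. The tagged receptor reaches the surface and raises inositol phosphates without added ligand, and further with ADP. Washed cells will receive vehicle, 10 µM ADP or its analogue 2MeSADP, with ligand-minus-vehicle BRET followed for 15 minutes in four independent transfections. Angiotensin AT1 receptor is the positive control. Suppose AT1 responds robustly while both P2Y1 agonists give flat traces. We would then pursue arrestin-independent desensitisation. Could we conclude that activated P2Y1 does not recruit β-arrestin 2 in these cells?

If activated P2Y1 does not recruit β-arrestin 2, both agonists should give flat traces while AT1 responds. However, a ligand-minus-vehicle trace reports only additional recruitment, so the question is whether a receptor that does recruit arrestin could look the same.

A general assay failure is excluded by the AT1 response. Failed trafficking or inactive ADP is excluded by surface expression and the ADP-evoked rise in inositol phosphates. Fifteen minutes should capture recruitment relevant to rapid desensitisation, and four transfections guard against a chance failure.

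The vehicle baseline is less secure, because the receptor already signals without added ligand. This could reflect intrinsic activity or stimulation by nucleotides, which HEK293T cells release, particularly during handling. Washing removes accumulated nucleotides but can provoke fresh release. Moreover, the tenfold excess of receptor plasmid favours a large receptor pool relative to luciferase-tagged arrestin. Even a modest active fraction could then engage most of the recruitable donor before agonist arrives. BRET would be high in both vehicle and agonist wells, and subtraction would erase the interaction.

The further rise in inositol phosphates does not exclude this, since G-protein signalling can have spare capacity when the tagged arrestin pool has none. The second agonist would meet the same ceiling, and AT1, which these nucleotides do not activate, would be unaffected. Absent recruitment and pre-existing recruitment therefore both fit the proposed result, although they predict different responses to lowering basal receptor activity.

Flat traces alone would not establish that P2Y1 fails to recruit β-arrestin 2. The single transfection condition can be kept, but some of its cells should be pretreated with a P2Y1 antagonist such as MRS2500, then read with and without washout and agonist challenge, comparing unsubtracted BRET ratios. Basal inositol phosphate production should be checked under the same blockade, since an antagonist may not silence intrinsic activity. Lower BRET under blockade, restored by agonist, would reveal masked recruitment. Arrestin-independent desensitisation becomes the better lead only if BRET stays unchanged from a demonstrably quiet baseline.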